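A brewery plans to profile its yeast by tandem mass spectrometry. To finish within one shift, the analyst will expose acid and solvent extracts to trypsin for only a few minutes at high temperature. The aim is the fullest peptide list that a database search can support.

Search one run twice, allowing first two missed cleavages and then five, with the false discovery rate at 1% and all other settings identical. The usual search at two is insufficient alone because it cannot report peptides it never considers. In formic acid/acetonitrile extracts of Gram-negative bacteria digested briefly with heat, five typically doubles or triples peptide identifications. Whether yeast behaves likewise is unknown, so let the paired counts decide. Use five if the count rises substantially, and keep two if it holds steady or drops.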